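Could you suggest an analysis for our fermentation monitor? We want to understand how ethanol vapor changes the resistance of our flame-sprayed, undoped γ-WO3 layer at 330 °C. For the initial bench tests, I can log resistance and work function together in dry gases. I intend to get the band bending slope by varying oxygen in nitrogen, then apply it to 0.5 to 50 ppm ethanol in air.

Your oxygen run may provide no usable slope. On this oxide, resistance versus work function can reverse direction, possibly because molecular oxygen changes surface dipoles. Evidence is limited, so check that both signals rise reversibly with oxygen and that ln R is linear in φ. If either condition fails, leave that run unfitted.

Fit ethanol separately, at fixed oxygen, to ln(R/R_air) = Δφ/(mkT), using kT = 52 meV. If it is straight, let that slope guide you. An m around one suggests depletion control, though it cannot exclude dipole changes.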